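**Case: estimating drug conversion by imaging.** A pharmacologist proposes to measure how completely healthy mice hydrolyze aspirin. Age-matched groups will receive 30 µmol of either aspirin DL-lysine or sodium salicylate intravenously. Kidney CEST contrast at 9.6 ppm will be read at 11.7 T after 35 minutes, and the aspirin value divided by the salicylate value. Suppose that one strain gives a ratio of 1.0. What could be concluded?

**Discussion.** The design uses a dose of product to define complete conversion of a precursor. This works in a closed vessel. In an animal, the local signal reflects both conversion and transport, and two compounds need not be transported alike. A precursor that reaches the organ more readily can match the reference while only partly converted, or exceed it.

Here sodium salicylate is supposed to mark 100%, so a ratio of 1.0 would be read as complete hydrolysis. That reading could overstate conversion and conceal a real deficit in the strain.

Sodium salicylate does not mark the top of this scale. Aspirin DL-lysine, which is normally hydrolyzed within minutes, gives kidney contrast near 15%, against about 5% for the supposed maximum. The formula would call that 300% conversion. The size is uncertain, and better delivery is a probable rather than proven cause.

A ratio of 1.0 would therefore establish only equal kidney contrast at that moment. The pharmacologist should report it as relative enhancement, record 60–70 minute curves alongside a reference strain, and determine hydrolysis separately by assaying aspirin and salicylate in timed blood samples, with esterase activity stopped at collection.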